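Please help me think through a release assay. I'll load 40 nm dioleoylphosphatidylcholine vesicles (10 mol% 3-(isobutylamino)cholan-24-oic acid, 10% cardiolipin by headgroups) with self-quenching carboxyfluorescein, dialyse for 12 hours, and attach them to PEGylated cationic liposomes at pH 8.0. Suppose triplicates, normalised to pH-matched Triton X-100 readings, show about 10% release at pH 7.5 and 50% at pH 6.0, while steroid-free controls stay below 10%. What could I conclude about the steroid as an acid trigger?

Carboxyfluorescein is quenched while concentrated inside a vesicle and brightens when it escapes. Its fluorescence also falls in acid, which your pH-matched Triton readings correct for. The steroid carries an amine and a carboxyl group at opposite ends, so acidification changes its charge and can reorient it in the bilayer, disturbing lipid packing.

Cardiolipin could matter if it made the membrane acid-sensitive itself or stopped the steroid from switching. However, its phosphates remain largely ionised between pH 7.5 and 6.0, and your steroid-free controls contain it too, yet release less than 10%. Its negative charge may shift the steroid's apparent pKa, but 50% release shows that the switch works within your range.

You could therefore conclude that the steroid acts as an acid trigger in these carrier-bound vesicles. Lowering the pH from 7.5 to 6.0 raises release about fivefold, or 40 percentage points, over your measurement period. The vesicles retain most of their cargo near neutrality, and the large release in mild acid depends on the steroid.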